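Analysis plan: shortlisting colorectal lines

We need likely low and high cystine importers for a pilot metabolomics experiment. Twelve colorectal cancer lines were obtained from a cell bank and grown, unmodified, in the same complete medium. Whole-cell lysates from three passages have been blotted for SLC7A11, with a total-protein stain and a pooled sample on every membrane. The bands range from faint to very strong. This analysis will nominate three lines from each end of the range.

A hasty ranking by band strength would overrate any line whose SLC7A11 came from an introduced construct. Such protein tends to support less cystine uptake than an equal amount of endogenous protein, possibly through competition for the shared partner SLC3A2, although the evidence is limited. A panel mixing engineered and natural lines would therefore need to be aligned by measured uptake.

All twelve lines here are unmodified and express SLC7A11 from their own gene. Among such cancer lines, abundance broadly tracks uptake, so the blots are suitable for this shortlist and will be analysed in the usual way.

We will quantify unsaturated bands, subtract local background and divide by the lane's total-protein signal. Each value will then be scaled to the pooled sample on its membrane. Lines will be ranked by their mean across passages, with the spread shown. The top three will be nominated as likely high importers and the bottom three as likely low importers. Close neighbours will be treated as ties, and band ratios will not be reported as exact transport ratios.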